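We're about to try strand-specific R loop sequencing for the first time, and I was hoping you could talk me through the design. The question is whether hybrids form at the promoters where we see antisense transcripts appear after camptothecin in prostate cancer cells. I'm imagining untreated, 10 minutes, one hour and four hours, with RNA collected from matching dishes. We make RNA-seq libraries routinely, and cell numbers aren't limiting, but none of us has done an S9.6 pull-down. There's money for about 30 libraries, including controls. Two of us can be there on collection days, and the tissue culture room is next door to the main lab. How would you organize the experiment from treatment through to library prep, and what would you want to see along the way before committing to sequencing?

I'd run three biological replicates of your four conditions: 12 DRIP libraries, 12 stranded, rRNA-depleted RNA libraries, four RNase H controls (one pooled per condition) and two inputs.

Stagger 10 µM camptothecin additions to harvest together, matching DMSO throughout. Rinse every dish with PBS and allow 15 minutes in drug-free medium at 37°C so Top1 reseals the DNA. Immediate lysis leaves nicks that probably let hybrids unwind, hiding gains. One person then lyses dishes in SDS/proteinase K while the other collects RNA.

Extract gently, fragment, and use about 8 µg DNA with 10 µg S9.6, ideally with a Drosophila spike-in. Follow DRIPc-seq, whose RNA libraries suit your experience, adding RNase III before pull-down to limit double-stranded RNA background.

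Pilot by qPCR first, with and without recovery, since hybrids may also decay during it. Before sequencing, I'd want RPL13A at roughly 5% of input or more, tenfold above a negative locus, 90% loss with RNase H, a 10-minute gain at highly transcribed loci, and confirmed antisense induction.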